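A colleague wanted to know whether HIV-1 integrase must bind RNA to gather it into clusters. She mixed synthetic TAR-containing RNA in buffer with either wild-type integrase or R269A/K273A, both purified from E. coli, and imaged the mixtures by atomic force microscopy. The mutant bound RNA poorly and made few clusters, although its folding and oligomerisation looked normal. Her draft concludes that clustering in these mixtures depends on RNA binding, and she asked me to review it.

Most people would first confirm the binding loss, check that the protein is otherwise sound, and then attribute the missing clusters to RNA binding. That reasoning is right here.

It becomes unsafe when this mutant is used to explain a phenotype in cells or virions. The C-terminal residues that bind RNA also bind the host protein INI1/SMARCB1, and R269A/K273A weakens both interactions about equally. Folding, catalysis and LEDGF controls miss the second loss, so such work needs INI1 binding measured alongside RNA binding.

Her mixtures, however, contain only bacterially expressed integrase, synthetic RNA and buffer. Bacteria have no INI1, so neither protein had that partner to lose. An INI1 assay could not change the reading of her images.

I recommend finishing as usual. She should compare matched protein concentrations at the same salt concentration, include protein-only and RNA-only samples, and count clusters blind across independent preparations. If the difference holds, her conclusion about these mixtures can stand as written.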